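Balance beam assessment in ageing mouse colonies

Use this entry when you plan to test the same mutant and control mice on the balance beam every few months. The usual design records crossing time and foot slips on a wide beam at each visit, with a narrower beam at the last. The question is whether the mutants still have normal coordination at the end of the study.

1. Reserve one hard, unfamiliar task for the final visit. On the rotarod, experienced Pgc1α SINE knockouts match equally practised controls even at demanding fixed speeds, yet are impaired on a reversing rod they have never met. The same pattern is unproven for beams and other lines, but a harder version of a rehearsed task could miss a deficit here too.

2. Try the reversing rod first, since it reveals the deficit in those knockouts. Give two trials at 10 rpm, for no more than 5 minutes each, reversing about every 15 seconds. Check that controls neither all fall immediately nor all finish, so that you know the task is hard but possible.

3. Repeat the familiar beam in the same week. This keeps age from explaining any disagreement between the tasks.

4. Report every earlier session alongside a null result. Short or long-past training cannot be presumed harmless, even when both groups share it.

5. Match the wording to the tests, because equal beam scores speak only for the beam. Write "normal coordination" only when the mutants have also passed the reserved task.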